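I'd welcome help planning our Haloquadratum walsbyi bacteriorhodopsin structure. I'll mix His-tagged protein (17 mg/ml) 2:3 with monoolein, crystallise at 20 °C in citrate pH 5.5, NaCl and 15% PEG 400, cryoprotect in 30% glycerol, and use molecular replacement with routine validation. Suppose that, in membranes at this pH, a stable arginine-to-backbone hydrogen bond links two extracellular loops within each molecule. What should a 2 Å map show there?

I'll picture the journey from the protein's side. It leaves its membrane for detergent, which may loosen its surface loops, but mixing with monoolein returns it to a bilayer. It then spends days to weeks at 20 °C and pH 5.5, the same pH at which the bond is stipulated to be stable. The arginine stays protonated, and its partner, a backbone carbonyl, does not titrate here. Salt and PEG 400 give it little reason to let go.

As it joins the lattice, its extracellular face may meet a molecule in the next layer. Could that contact rearrange the loops, breaking the bond or creating a different one? Packing does select among the conformations of flexible loops, so I take the possibility seriously. Here, though, the bond exists before crystallisation, lies within one molecule, and ties together short loops anchored to a rigid helical bundle. A neighbour would have to pay the cost of disrupting that arrangement, probably by competing directly for the arginine. Crystals usually grow from the prevailing conformation, so I think this unlikely, and inspecting symmetry mates will show whether any comes close enough.

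Finally, the protein spends seconds to minutes in 30% glycerol before being frozen. Glycerol might disturb the cubic phase or worsen diffraction, but a crystal that still reaches 2 Å has remained well ordered. Replacing a few surface waters is far likelier than opening a stable link between loops, and cooling should hold that link in place.

I therefore expect the map to show the bond. There should be clear density for both loops and the arginine side chain, with a guanidinium nitrogen roughly 2.8 to 3.1 Å from a backbone carbonyl oxygen on the other loop of the same molecule. Hydrogens will not be visible at 2 Å, so I would assign the bond from distance and angle, using an omit map to confirm that the geometry was not inherited from the search model.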